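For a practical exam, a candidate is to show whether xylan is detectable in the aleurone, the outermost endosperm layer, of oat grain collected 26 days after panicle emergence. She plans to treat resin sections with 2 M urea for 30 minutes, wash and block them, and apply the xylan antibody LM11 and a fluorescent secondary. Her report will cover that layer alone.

**What is the routine approach, and where does it fail?** LM11 labeling after urea, even with arabinose side groups enzymatically removed, nearly misses xylan in three to four layers beneath the oat aleurone at this age. Mapping those layers takes NaOH pretreatment.

**Which fact settles her case?** She is examining only the aleurone, whose xylan labels in urea-treated sections without enzyme or alkali.

**What should she do?** She should follow her protocol as written and report the labeled aleurone walls as containing xylan.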